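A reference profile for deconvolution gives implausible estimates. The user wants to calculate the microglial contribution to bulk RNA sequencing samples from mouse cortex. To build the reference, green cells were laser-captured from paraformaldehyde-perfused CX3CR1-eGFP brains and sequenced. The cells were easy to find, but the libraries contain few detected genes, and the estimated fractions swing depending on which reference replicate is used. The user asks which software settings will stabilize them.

Rebuild the reference before tuning the software. Fixation has probably reduced RNA recovery, and no setting restores missing transcripts. Although untreated frozen brain tends to be dim, eGFP needs no crosslinking to stay visible if the tissue is first preserved in sucrose.

Perfuse new mice with phosphate-buffered saline and then 20% sucrose in that buffer, using 20 ml of each and no fixative. Soak the brains overnight in cold, buffered 30% sucrose, freeze in isopentane at −40 °C, and store at −80 °C. Dehydrate 8-µm cryosections in one-minute baths of 70%, 95%, 100% and 100% ethanol and two five-minute baths of xylene. After at least an hour of vacuum drying, capture within three hours, accumulating about 400 cells per replicate.

The approach is not widely validated, so confirm on a trial slide that dried cells are visible and the RNA integrity number exceeds 8. Rerun the deconvolution once housekeeping-normalized microglial markers stand about tenfold above whole cortex. Exclude signature genes attributable to neighbouring neurons or other glia, whose processes are captured too.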